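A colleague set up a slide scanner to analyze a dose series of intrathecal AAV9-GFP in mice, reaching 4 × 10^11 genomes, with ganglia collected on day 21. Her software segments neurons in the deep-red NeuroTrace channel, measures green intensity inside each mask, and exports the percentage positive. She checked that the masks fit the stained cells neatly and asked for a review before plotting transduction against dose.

The most important check is what lies outside the masks. After high intrathecal doses, some intensely green neurons can lack Nissl staining, so the software never measures them. Others may have been replaced by satellite cell nodules. The top dose could therefore look both less effective and less harmful than it is. I recommend these steps.

1. Blind the dose labels and keep segmenting with GFP hidden, accepting only neurons with visible nuclei. Call this count N. Add DAPI and another neuronal marker if possible.
2. Display the masks over unsaturated GFP scans. Add every unmasked cell with neuronal size, shape and an identifiable nucleus, and tag it Nissl-negative. List doubtful profiles separately.
3. Record clusters of small, tightly packed nuclei as possible sites of neuronal loss, keeping them out of the neuron count.
4. Derive one GFP threshold from identically processed, untransduced ganglia. Apply it throughout to obtain P positives in the original masks and A among the additions.
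5. Report both 100 × P/N and 100 × (P + A)/(N + A) per mouse. Use the other marker to look for neurons lacking both signals, bearing in mind that injury can weaken it too.
6. Grade adjacent hematoxylin and eosin sections blind, from no lesions, through increased mononuclear cells, to nodules replacing one or several neurons.
7. Compare neurons per section, and the proportions below and above about 22 µm in diameter, with controls. Similar values argue against extensive loss, although measuring loss takes stereology. Wherever lesions occur, label the result as a percentage of surviving neurons.

The correction has not been validated, and the gap between the two percentages may be small. If the overlay reveals almost nothing and the tissue looks healthy, her original pipeline is adequate. She should establish that at each dose, and again after changing lot, transgene or timing.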